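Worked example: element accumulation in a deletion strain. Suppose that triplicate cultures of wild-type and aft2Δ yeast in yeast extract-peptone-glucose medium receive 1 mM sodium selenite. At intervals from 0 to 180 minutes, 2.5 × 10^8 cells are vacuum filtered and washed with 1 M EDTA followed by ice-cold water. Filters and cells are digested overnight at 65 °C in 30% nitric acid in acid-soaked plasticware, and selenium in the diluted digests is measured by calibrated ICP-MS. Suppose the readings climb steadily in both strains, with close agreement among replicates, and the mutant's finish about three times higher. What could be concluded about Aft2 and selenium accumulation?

I start with what ICP-MS detects, which is ions at selenium's masses, regardless of their original chemical form. Argon-based interferences, reagents, filters and native cellular selenium can all contribute. If the cells accumulated nothing, though, these would give a roughly flat baseline, similar for both strains. To explain this result, background would have to grow with exposure time and grow much faster in mutant samples, despite equal cell numbers and identical processing. I find that implausible, and the zero-time samples show its size. A shared background would actually shrink the ratio, making threefold an underestimate.

Next I consider selenium from the treatment that never entered a cell. Residual 1 mM medium could contribute, and EDTA does not chelate selenite, but the washes still rinse away dissolved material, and carryover should be similar at every time point. Yeast can also reduce selenite to insoluble elemental selenium, which a filter could retain. External particles would need to make up much of the signal to change my interpretation. Since reduction is driven largely by cellular thiols, I expect most of that selenium to be with the cells, although this assay cannot locate it precisely.

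I would conclude that deleting AFT2 increases net cell-associated selenium about threefold after 180 minutes in 1 mM selenite, so Aft2 normally limits accumulation under these conditions, directly or indirectly. The measurement does not tell me whether the mutant takes up more, exports less or traps more in reduced forms, nor does it identify a transporter.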